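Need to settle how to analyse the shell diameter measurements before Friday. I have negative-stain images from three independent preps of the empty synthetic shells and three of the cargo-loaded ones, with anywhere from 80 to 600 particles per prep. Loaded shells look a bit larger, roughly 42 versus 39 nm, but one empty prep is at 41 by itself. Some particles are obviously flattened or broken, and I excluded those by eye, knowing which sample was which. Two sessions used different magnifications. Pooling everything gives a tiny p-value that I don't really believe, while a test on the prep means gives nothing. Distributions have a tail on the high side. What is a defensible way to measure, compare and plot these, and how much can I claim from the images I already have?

Treat the prep as the replicate, giving three per group, and remeasure blind. You are right to distrust the pooled p-value, because particles from one prep share its biology, grid and stain. At present you can say that loaded shells averaged about 3 nm larger, but that the difference is unresolved against variation between preps.

First check the pixel size at both magnifications, ideally against a calibration standard or the same specimen imaged at each. A 5% error is 2 nm, most of your effect. See whether the 41 nm prep came from a different session from the other empties, but keep it either way. If empty and loaded samples were imaged in separate sessions, you cannot separate cargo from session, and reimaging all six grids together is the best use of your time before Friday.

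Have a colleague rename and shuffle the images, and fix the exclusion rules beforehand, for example a broken outline, touching neighbours or an axis ratio above 1.2. Outline particles in Fiji and calculate the equivalent diameter from the area. About 100 per prep across several micrographs is plenty, and 80 will do, because more particles barely help at this point. Report the fraction excluded from each prep.

Use each prep's median, given the tail, and compare those with a Welch t-test, reporting the difference and its 95% confidence interval. Use a paired test only if the preps were made as matched pairs. A mixed model with prep as a random effect is also valid, but is unlikely to change the conclusion. Plot each prep's particles as faint points, with the six medians on top and symbols marking the session. Check the tail too, since a second mode could be a larger assembly.

Even a consistent shift would be in apparent diameter, because cargo can change how much shells flatten on drying. To claim real expansion, you would want cryo-EM, ideally with more independent preps.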